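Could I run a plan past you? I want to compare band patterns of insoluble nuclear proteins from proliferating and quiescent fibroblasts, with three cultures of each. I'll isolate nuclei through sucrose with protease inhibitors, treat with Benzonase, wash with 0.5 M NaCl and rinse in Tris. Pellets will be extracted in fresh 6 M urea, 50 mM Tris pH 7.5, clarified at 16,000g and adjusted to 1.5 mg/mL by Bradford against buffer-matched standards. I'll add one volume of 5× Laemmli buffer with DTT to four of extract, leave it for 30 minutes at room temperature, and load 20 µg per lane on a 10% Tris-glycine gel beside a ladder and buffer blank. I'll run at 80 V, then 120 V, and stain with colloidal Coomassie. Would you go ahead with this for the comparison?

Coomassie reports whatever protein reaches a given position, so let us ask whether two biologically identical samples could give different bands here. Urea slowly forms cyanate, which carbamylates proteins, particularly when heated. Our urea is fresh and the samples stay at room temperature, so that risk is small. Skipping the boil could leave complexes intact, but after mixing we have 4.8 M urea, roughly 2% SDS and DTT acting for half an hour, which should dissociate most of them. Urea is also uncharged and does not precipitate SDS.

Could carryover distort or add bands? DNA would cause viscosity and streaking, but Benzonase digests it, and the subsequent washes should remove most of the enzyme along with the fragments. The Tris rinse removes the salt that could distort lanes. Proteolysis could create false differences, but inhibitors during isolation and denaturation afterwards limit it. Keratin from the reagents would appear in the buffer blank.

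Next we check the loading. Bradford tolerates urea with matched standards, and we measure before adding SDS, which would interfere. The final concentration is 1.2 mg/mL, so 20 µg takes about 17 µL, a reasonable volume for a standard well. Equal protein loading means that we compare relative composition, rather than amount per nucleus, which suits a question about band patterns.

Finally, what might be hidden? Material that resists urea is lost at clarification, so we are viewing the salt-resistant, urea-soluble fraction, a reasonable working definition of insoluble nuclear protein. Residual histones will run near the front of a 10% gel, while lamins and many other structural proteins should resolve well. Some vimentin may accompany fibroblast nuclei, but that matters when assigning identities to bands, which this comparison does not attempt.

I would go ahead as planned. I am fairly confident that the chemistry is compatible throughout, and the risk of the preparation creating a false difference is low, although subtle changes in scarce proteins may go unseen.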